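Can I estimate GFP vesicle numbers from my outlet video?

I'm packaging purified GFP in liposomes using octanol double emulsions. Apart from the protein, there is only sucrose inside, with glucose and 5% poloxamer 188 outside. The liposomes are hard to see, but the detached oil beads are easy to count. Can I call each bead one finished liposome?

**Best answer:** You could be counting destroyed liposomes as successes, since those leave beads too. In glycerol-free mixtures, 5% poloxamer can tear membranes as the oil withdraws. Some labs lose almost all of them, others do fine, and nobody knows why. Label the membrane in a small run and count rings holding GFP.

If rings are scarce and the background glows, try 0.1% w/v external poloxamer. Should oil then cling in your salt-free medium, options from a single setup include slowing confined flow to roughly 1 mm/s, increasing lipid or negative charge, or spinning for one minute at 2,000 × g.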